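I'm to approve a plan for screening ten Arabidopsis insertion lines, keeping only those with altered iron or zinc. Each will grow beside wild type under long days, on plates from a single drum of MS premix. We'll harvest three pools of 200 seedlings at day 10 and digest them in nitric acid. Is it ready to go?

Every keep-or-discard decision hangs on one supply of a supposedly standard material. Whatever is unusual about that supply gets built into the verdicts. I remember that nucleic acid drugs can clear a stability cutoff in one person's serum and miss it in another's, since the degrading enzymes vary.

Our drum could similarly decide which lines pass, leaving us with hits that vanish elsewhere. Bought MS can contain citrate beyond the standard formula, 50 µM in one case, which can reduce seedling iron and set genotypes apart in zinc. A neighbouring wild type won't cancel an unequal response.

I'll ask for a baseline made from individual salts, split into 0, 50 and 100 µM citrate at pH 5.7. We'll grow every line on each, and keep any citrate-dependent hits, labelled as conditional.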